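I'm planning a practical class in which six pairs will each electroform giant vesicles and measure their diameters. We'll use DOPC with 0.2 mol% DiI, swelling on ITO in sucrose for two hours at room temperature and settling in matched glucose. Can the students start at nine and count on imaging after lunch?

That schedule depends on a labelled film swelling as the plain lipid would, and labels sometimes change the structures they are meant to reveal. For this to spoil swelling, the film has to be near some arrangement other than separate bilayers. DOPE/DOTAP is susceptible because DOPE favours inverted structures. With about 5 mol% dye its layers can become connected at room temperature, probably explaining why it needs swelling near 3 °C.

Your film contains no such lipid. DOPC forms fluid, separable bilayers at room temperature, and a trace of DiI is a routine way of seeing them, so no cooling is needed.

Keep your timetable. Allow an hour for spreading, drying and assembly, and run the usual field on the bench from ten until noon. Have the students transfer their vesicles into glucose after lunch and begin measuring 30 minutes later.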